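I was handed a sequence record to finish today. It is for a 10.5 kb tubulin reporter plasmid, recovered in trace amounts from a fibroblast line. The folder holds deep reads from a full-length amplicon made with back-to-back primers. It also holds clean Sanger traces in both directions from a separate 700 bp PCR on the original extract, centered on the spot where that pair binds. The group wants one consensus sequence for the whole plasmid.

A rushed assembly would report the oligos as though they were plasmid sequence. About 50 bases at the ends of the long amplicon come from the primers, and they would match the design even if the template differed.

If that amplicon were my only evidence, I would have a real gap. I could then use PrimeSTAR GXL with inward primers spanning about 130 bp. Despite the competing short fragment, that gives the whole circle with both binding sites repeated internally.

But where did these Sanger traces come from? They were made from the original extract, with primers a few hundred bases to either side of the outward pair. The bases I was worried about lie in the middle of that fragment and were copied from the plasmid itself. The long amplicon, in turn, covers the sites of the Sanger PCR primers. No position is hidden, and clean traces are adequate for a consensus.

I will trim primers from both datasets, assemble as usual, close the junction with the Sanger sequence and file the record. I need no further PCR.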